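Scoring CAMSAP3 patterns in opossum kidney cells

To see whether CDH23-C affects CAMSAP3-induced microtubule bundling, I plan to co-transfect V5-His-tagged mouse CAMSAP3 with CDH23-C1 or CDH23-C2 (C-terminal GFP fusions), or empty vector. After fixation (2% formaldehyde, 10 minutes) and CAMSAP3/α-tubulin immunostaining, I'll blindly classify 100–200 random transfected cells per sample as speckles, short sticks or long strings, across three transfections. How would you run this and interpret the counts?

Let's start with what else the reagents do. Could GFP itself disturb bundling? It has no appreciable affinity for microtubules, and its weak dimerisation is unlikely to shift whole cells between classes. It could mask CDH23's C-terminal PDZ-binding motif, which would mainly qualify a negative result. Using GFP-only vector as our empty control covers the tag's own effects.

The second plasmid could also lower CAMSAP3 expression, turning strings into speckles. With DNA amounts matched, a large difference is unlikely, and we can check by comparing cells of similar V5 intensity. Finally, mild formaldehyde preserves fine microtubules imperfectly, but CAMSAP3 bundles are stable, so warm rinses and warm fixative should suffice.

So we can run this essentially as planned. We select GFP- and V5-positive cells, score with the GFP channel hidden using fixed length cutoffs, and confirm that strings coincide with tubulin bundles. We then compare class proportions with each transfection as the replicate. A consistent move from strings towards sticks and speckles means that the isoform reduces CAMSAP3-induced bundling, the reverse means enhancement, and unchanged proportions mean no detectable effect. The counts alone won't establish direct binding.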